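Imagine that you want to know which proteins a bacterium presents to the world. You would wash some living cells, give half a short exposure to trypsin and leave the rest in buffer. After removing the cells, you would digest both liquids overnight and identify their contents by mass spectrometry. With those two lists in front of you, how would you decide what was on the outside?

Proteins reach the liquid by being clipped off, by being secreted or by spilling from broken cells. The untreated half is meant to account for the last two, so subtracting it assumes that they contribute equally to both halves.

Now consider live Salmonella enterica. After brief trypsin treatment you find secreted proteins, such as FlgM and in some strains the Sips, that go undetected in the digested control. Perhaps trypsin provokes export, perhaps it frees attached protein, or perhaps the control loses intact protein during handling. Your lists cannot choose among these guesses, so they cannot establish location.

Whatever your organism, then, compare its known secreted proteins across the two samples, while watching ribosomal proteins and elongation factor Tu for lysis. Are the secreted proteins similar? Use the control normally for them. Are they missing from both? Confirm that the strain secretes them before drawing conclusions. Do they appear only with trypsin? Then report protease-dependent recovery, and confirm your surface candidates with an independent method.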